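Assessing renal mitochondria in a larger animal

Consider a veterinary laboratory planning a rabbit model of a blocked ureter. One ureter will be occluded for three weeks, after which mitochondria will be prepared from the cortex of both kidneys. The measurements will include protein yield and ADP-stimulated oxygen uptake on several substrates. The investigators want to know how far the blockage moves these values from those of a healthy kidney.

Most investigators would begin by treating each rabbit as its own control. Pairing removes variation between animals, but it also removes any change common to both kidneys:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

The final term can be large. In male BALB/c mice obstructed for 14 days, cortical mitochondria isolated from the opposite kidney respire at about half the sham rate when given succinate and ADP. Their protein yield and respiration on pyruvate plus malate nevertheless look normal. Thus neither agreement between sides nor one reassuring assay demonstrates health.

Whether rabbits respond this way at three weeks has not been established, so the design must test it. Include sham-operated rabbits kept for the same period, preferably sampling the corresponding kidney, and put succinate plus rotenone among the assay conditions. For every measurement, compare all three groups and calculate a confidence interval for contralateral minus sham. The opposite kidney is an acceptable substitute only where that interval rules out a meaningful change. This laboratory should use sham rabbits as its healthy reference.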